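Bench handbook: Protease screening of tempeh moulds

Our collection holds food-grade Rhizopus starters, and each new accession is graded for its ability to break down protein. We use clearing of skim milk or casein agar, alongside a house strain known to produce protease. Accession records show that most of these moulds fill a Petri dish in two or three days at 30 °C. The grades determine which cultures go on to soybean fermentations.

Grow the colonies warm, then develop the halos cold. A fast mould can cover its own clearing and appear inactive, while a very early reading may precede much enzyme accumulation.

1. Pilot the schedule. The starting point for Aspergillus oryzae is 3 days at 30 °C followed by 7 days at 4 °C. It is not optimised or established for Rhizopus. Shorten the warm phase until ample bare agar remains.
2. Photograph the pilot throughout the cold period. Proceed only if growth stops, the house strain clears past its edge and uninoculated agar remains opaque. Otherwise, use a liquid assay.
3. Fix one schedule for all accessions, because halos depend on development time.
4. Prepare replicate plates of matching depth and nitrogen source, without nitrate. Both variables affect clearing, and nitrate can hide weak producers.
5. Spot about 1,000 spores and grow at 30 °C for the chosen time. Equal inocula give comparable starts.
6. Mark and photograph each margin so that later spreading can be detected.
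7. Transfer everything to 4 °C for 7 days in bags that prevent drying. This step matters most. With the mycelium stalled, enzyme already in the agar can diffuse outward and slowly digest protein where you can see it.
8. For casein plates, add enough 0.4 M trichloroacetic acid to flood the surface just before reading. It precipitates undigested protein and ends the assay. Wear gloves and eye protection, as it is corrosive.
9. Log colony diameter C, outer clearing diameter H and (H − C)/2. Keeping all three separates colony size from halo width.
10. Confirm important grades with supernatants at fermentation pH and temperature. An absent halo does not prove that protease is absent, cold may favour certain enzymes, and secretion on soybeans may differ.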